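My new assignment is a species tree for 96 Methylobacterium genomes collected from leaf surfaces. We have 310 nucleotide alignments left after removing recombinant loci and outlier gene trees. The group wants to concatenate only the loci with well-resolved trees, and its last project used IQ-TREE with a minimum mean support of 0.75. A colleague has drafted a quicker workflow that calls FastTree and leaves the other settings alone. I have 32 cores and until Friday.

The setting that matters most is the unchanged 0.75. FastTree's SH-like supports average far above IQ-TREE's SH-aLRT supports, possibly in part because its fixed model fits less well. With relatives this close, a bar that would exclude roughly half my loci could admit nearly all of them, without any error message.

First, I will keep IQ-TREE for scoring and run 32 loci at a time with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. The workflow may take around five times longer, which should fit my week. I can narrow the candidate models with `-mset` if it drags.

Second, I will add up each tree's internal supports, divide by the number of internal branches, including those scoring zero, and divide by 100. Our 0.75 is a reasonable starting point for those scores.

Third, if I am forced onto FastTree, I will use a double-precision build with `FastTree -nt -gtr -gamma`. I will score about 50 representative loci in both programs and pick the FastTree cutoff that best reproduces IQ-TREE's decisions, expecting it to exceed 0.75. This calibration has not been validated, so I must try it on separate loci. If the two rankings differ badly, I will have to find time for IQ-TREE.

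Fourth, I will plot the scores and count the survivors. Should almost everything pass under FastTree, I will rescore a sample in IQ-TREE before believing it.

Fifth, I will concatenate the chosen loci and run several independent IQ-TREE searches with model selection.

Finally, I will compare that tree with one from all 310 loci, remembering that agreement tells me little if I removed only a handful. I will record the program, model and retained fraction beside the cutoff. I will not claim that filtering made the species tree more accurate, since that has not been established.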